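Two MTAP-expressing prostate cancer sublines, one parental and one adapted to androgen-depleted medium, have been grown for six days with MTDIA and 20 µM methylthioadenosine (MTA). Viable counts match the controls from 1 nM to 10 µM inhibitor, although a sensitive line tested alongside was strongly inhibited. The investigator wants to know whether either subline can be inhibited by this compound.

Start with equally seeded cultures. Their treated-to-control ratio is R = exp(−D), where D is the difference in net growth rate accumulated over time.

Suppose cells buffer inhibition for a lag L, then lose growth rate k. In this simplified model, R = 1 until L, and afterward R = exp[−k(t − L)]. Reaching 0.5 takes t = L + ln(2)/k. Before the lag ends, sensitive and resistant cells look identical, and another line's response says nothing about L. Increased MTAP might cause the lag, though the evidence is correlative.

It follows that time must be varied. Count on days 4, 8 and 12, since a flat six-day curve can become nanomolar by the last reading. Exposure and growth must persist, so renew medium and compounds every 48 hours and expand cultures at each count. MTA leaks out, so titrate inhibitor at 0, 10 and 20 µM MTA.

Calculate R against matching MTA-only controls, correcting for discarded cells, and read the IC50 at 0.5. Twelve days rests on few lines, so continue while the IC50 falls. Exclude a subline only if every curve stays flat.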